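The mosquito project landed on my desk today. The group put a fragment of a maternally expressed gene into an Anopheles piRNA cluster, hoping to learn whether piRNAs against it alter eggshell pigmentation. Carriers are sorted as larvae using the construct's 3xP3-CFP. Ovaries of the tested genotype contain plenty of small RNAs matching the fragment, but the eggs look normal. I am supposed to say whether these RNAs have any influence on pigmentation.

A quick report would call the RNAs irrelevant, mistaking their presence for their activity. The CFP cassette puts a strong promoter inside the cluster, which might change how transcripts are made or routed and hide a real effect. Deeper sequencing or more eggs would not expose that. The evidence is one construct in a fly cluster, with no tested mechanism, so I must find out directly whether it applies to mosquitoes.

My priority is a line without CFP. If the cassette has flanking loxP sites, I will cross to Cre, recover nonfluorescent carriers and breed Cre away. Failing that, I will edit it out or rebuild. PCR must show the marker absent and the fragment intact. Then I will compare eggs and ovarian small RNAs from parental, marked and excised lines of matched background, checking the host cluster's output too.

For corroboration, I need to raise the RNAs from their native source, if one exists. Kipferl knockout is a fly tool that I cannot assume transfers, and even there it requires proof of increased RNAs in the assayed tissue and genotype. If excised females overexpress yet lay normal eggs, my negative covers only that dose.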